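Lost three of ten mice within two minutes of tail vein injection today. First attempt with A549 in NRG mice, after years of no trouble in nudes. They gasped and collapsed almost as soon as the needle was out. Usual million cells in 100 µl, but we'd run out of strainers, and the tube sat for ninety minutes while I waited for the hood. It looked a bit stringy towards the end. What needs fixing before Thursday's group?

Cell clumps almost certainly caused pulmonary emboli. Stringiness suggests DNA from dying cells, and the strain is unlikely to matter.

1. Harvest only once the hood is yours, keep cells on ice and inject within 30 minutes.
2. Dissociate fully and wash in calcium- and magnesium-free PBS. If sticky, first use DNase I (100 µg/ml in medium, ten minutes).
3. Borrow 40 µm strainers or sterile strainer-cap FACS tubes, or postpone. Confirm single cells and over 90% viability, discarding anything stringy.
4. Remix before each mouse, clear bubbles and inject over 20 to 30 seconds.

Report the deaths to your vet, and flag the survivors, whose doses are unreliable. On Thursday, watch the first two for ten minutes before continuing. If either struggles, stop and discuss halving the dose.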